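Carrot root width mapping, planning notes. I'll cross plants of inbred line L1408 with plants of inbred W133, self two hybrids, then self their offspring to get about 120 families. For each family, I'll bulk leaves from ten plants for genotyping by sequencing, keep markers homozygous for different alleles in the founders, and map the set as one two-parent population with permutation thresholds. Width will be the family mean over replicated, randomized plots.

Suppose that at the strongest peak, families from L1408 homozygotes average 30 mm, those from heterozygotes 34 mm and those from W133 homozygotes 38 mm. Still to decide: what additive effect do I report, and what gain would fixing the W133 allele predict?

Report an additive effect of 4 mm per W133 allele. Fixing that allele predicts a mean width of about 38 mm, a gain of 4 mm over the unselected population, or 8 mm over families fixed for the L1408 allele.

The additive effect is half the difference between the homozygous classes: (38 − 30)/2 = 4 mm. Families from heterozygotes average 34 mm, exactly the midpoint, so there is no sign of dominance. Only half the plants in those families are heterozygous, so any dominance would appear at half strength, but it would not alter the contrast between homozygotes.

With the expected 1:2:1 segregation, there should be roughly 30, 60 and 30 families in the three classes. The population mean is (0.25 × 30) + (0.5 × 34) + (0.25 × 38) = 34 mm. Moving to 38 mm is therefore a gain of about 12%, with the other loci unselected and similar growing conditions.

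One point to consider is whether a bulk of ten plants represents its F2 parent reliably. A homozygous parent passes on only one allele. A heterozygous parent contributes 20 allele copies to the bulk, and the chance that all are the same is about two in a million. The bulks are thus adequate for recovering parental genotypes. Keeping only markers homozygous for different alleles in the founders also means that both hybrids segregate for the same marker alleles, so their families can be mapped together.

I'll enter the peak as a = +4 mm for W133, with its confidence interval, and give the predicted gain from fixation as about 4 mm above the population mean.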